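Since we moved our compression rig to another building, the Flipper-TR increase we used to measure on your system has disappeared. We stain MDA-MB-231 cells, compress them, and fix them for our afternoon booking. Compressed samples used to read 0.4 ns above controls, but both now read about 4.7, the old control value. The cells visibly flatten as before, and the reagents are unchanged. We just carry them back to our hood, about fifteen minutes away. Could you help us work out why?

My best bet is that the cells recover during the walk, assuming you now fix them back at your hood. Fixation can preserve a Flipper-TR difference, but only if it is still there when you fix. Membrane tension can relax within seconds to minutes of unloading, so fifteen minutes could erase the difference. That fits with normal flattening and unchanged controls.

Fix at the rig, under load or within about a minute of release. Use 4% paraformaldehyde for 15 minutes at room temperature for every group, arrange suitable containment there, rinse twice and carry the samples back in PBS.

To check, compress three sets and fix them immediately, after fifteen minutes beside the rig, and after the walk, each with an uncompressed control. If only the first shows the 0.4 ns increase, the delay is responsible. If only the carried set loses it, suspect cooling or agitation in transit, which fixing at the rig also solves.

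If none shows it, check the rig's load calibration and sample temperature, since cells can look flat without receiving the same load. Then check that stained cells fixed while swollen in half-strength PBS read higher than fixed isotonic controls. If they don't, test the probe and microscope on live cells by diluting their medium 1:1 with water, which should promptly lengthen the lifetime.

Fixation may not retain the whole signal, so report relative changes against identically fixed controls. Live compression under a weighted agarose pad on the microscope gives you a cross-check and a fallback.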